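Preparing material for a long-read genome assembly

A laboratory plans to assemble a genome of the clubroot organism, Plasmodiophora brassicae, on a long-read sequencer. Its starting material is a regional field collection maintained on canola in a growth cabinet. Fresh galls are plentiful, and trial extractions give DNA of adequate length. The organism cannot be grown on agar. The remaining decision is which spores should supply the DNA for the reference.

Raise the sequencing stock from the entire contents of one intact, washed host cell. Bulk gall DNA may combine several genotypes in the assembly, while inoculation with a lone spore fails most of the time. A cell provides thousands of spores and usually establishes infection. Despite that number, its progeny are generally nearly uniform, apparently because one genotype predominates within it.

Release cells from mature, undecayed galls by 90 minutes of digestion in protoplast buffer containing 1% cellulase and 0.5% pectolyase. Under an inverted microscope, select sharply outlined cells with no internal walls or leakage. Pass them through water drops until no loose spores remain. Disrupt each separately with beads, apply it to a pot of susceptible seedlings, and collect galls five weeks later.

Before committing to long reads, sequence the parent and candidates with short reads to 40× or more. Require depth of at least 10, and count sites with minor-allele frequency of at least 5% as mixed. Mixed SNPs divided by all called SNPs should be about 1% or less. The approach has had little independent testing, so verify every candidate.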